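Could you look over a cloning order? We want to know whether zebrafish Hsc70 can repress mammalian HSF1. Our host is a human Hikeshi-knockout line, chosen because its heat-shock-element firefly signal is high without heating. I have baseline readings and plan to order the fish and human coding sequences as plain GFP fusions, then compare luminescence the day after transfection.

Order both with a classical nuclear localization signal too, and base your comparison on those versions. Your host lacks Hsc70's import carrier, and abundance will not compensate. The plain fusions would largely miss nuclear HSF1 and could increase the light, possibly by protecting cytoplasmic luciferase, making a functional fish protein look like an activator.

Titrate all four constructs, image the GFP, and accept repression only where DNAJB1 transcripts fall along with luminescence. The plain fusions will show whether the fish protein causes a rise, which cannot be assumed.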